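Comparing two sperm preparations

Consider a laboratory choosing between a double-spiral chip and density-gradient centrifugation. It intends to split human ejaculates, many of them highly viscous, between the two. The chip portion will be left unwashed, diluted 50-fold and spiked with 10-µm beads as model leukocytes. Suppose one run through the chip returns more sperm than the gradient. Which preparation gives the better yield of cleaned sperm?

Yield is meaningful only alongside carryover. With highly viscous semen, the first pass delivers sperm to the outer outlet as usual, but it delivers most of the beads there too. The apparent winner has barely been cleaned. If that fraction is recirculated, separation recovers after one or two passes, and four remove nearly all the beads.

What accounts for this? Possibly gel-like matter keeps beads from the inner wall until repeated passes clear it. Alternatively, the fluid may remain viscoelastic until weakened by shear or time. The procedure is the same whichever is true.

Grade each liquefied sample by its dripping thread. When the thread exceeds 4 cm, perform four passes at 2 mL/min per channel, keeping only the outer output for each new pass. Load enough to stay above dead volume, as 50 mL becomes about 3 mL. For both preparations, calculate sperm recovery and contaminant carryover as number out divided by number in. Some sperm are lost along the way, so use the fourth-pass yield in the comparison with the gradient.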